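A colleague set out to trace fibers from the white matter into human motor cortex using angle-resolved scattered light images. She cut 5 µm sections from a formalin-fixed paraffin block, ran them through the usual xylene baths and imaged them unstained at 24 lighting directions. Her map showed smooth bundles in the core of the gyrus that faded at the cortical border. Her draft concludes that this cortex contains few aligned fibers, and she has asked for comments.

The conclusion does not follow, because xylene treatment alone can produce this pattern. With the wax gone, white matter still scatters enough to measure, but cortical orientations vanish into noise. A stain would recover only part of them.

She should image the next section before removing any paraffin, shortening the exposure to avoid saturation and keeping it fixed throughout the rotation. The benefit in cortex has had little testing, so she should verify that clear, opposing intensity peaks give matching directions in consecutive sections. Dewaxing can wait until she has inspected those maps.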